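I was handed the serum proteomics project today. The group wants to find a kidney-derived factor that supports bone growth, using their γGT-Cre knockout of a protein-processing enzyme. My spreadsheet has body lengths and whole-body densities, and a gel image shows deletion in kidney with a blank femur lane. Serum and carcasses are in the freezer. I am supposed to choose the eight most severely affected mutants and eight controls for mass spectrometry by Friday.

I should check the spines before choosing any sera. It is tempting to read that blank lane as meaning all bone is intact, but γGT-Cre can spare the femur and still recombine in the spine. By picking the shortest mice, I might select for congenital vertebral defects and then hunt for a hormone to explain them.

I'll X-ray every carcass, noting wedges, fusions and tail curls against genotype. Then I'll run deletion PCR on vertebrae and cord from several mutants, both crooked and straight, with muscle to catch germline events.

If the spine has a band, I won't rank on body length or whole-body density. I'll use length and density of excision-negative femurs, match for age and sex, and look for supporting mineral and hormone changes. If the limbs and chemistry are normal, I'll ask to postpone the run.

The precedent is only one floxed gene, and our enzyme may be irrelevant in those cells. A reporter cross with expression staining would help, and any candidate factor should hold up under another tubule driver.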